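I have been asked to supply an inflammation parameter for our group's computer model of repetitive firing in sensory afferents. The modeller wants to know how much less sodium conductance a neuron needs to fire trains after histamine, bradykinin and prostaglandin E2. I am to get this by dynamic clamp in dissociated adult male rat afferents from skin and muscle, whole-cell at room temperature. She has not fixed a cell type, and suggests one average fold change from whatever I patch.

Left to habit, I would patch mainly small nociceptors and hand her a weak effect. Their threshold comes down by a third at most, while that of medium–large cells comes down by something like half to two-thirds. A pooled average would partly reflect which cells I happened to pick. Since her model is free to represent either class, I want transient spikers above 30 µm. I will need extras, as about four in ten never fire trains at a tolerable conductance.

For each cell I will set −65 mV, find rheobase, and add NaV1.3-like conductance until a 2 s rheobase step gives over three spikes. Then comes the cocktail, at 10 µM apiece, followed by a voltage reset, a fresh rheobase and another search.

Her fold change will not work either. Some thresholds can reach zero, and I cannot divide by them or fairly discard them. I will send her the baseline-minus-treated differences per unit capacitance, zero thresholds included, and ask her to model a medium–large, putative A-fibre neuron.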